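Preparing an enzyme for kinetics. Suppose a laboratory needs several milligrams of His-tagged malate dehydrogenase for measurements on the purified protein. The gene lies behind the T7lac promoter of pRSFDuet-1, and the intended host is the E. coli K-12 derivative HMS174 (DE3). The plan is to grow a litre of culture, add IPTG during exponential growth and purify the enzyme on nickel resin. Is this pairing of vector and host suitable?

Use the plasmid and host as planned. The designation DE3 means that the strain carries an IPTG-inducible gene for T7 RNA polymerase, the enzyme for which the T7lac promoter was designed. Its K-12 ancestry does not alter this.

A different question arises when such a plasmid is placed in a host without that polymerase. One would expect silence or a fixed leak, yet in E. coli U65 a modified pRSFDuet-1 produces the transcription factor RutR above native levels, in amounts that depend on IPTG. In that kind of host, an immunoblot of an inducer series beside an empty vector is worth running before the gene is moved, since the existing plasmid might suffice.

Here the polymerase is supplied, and no decision about subcloning is pending. The kinetic measurements will also use known amounts of purified enzyme, so there are no cellular levels to match. Grow the culture with kanamycin to an OD600 of about 0.6, induce with the laboratory's usual IPTG dose, harvest the cells and proceed to the nickel column.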